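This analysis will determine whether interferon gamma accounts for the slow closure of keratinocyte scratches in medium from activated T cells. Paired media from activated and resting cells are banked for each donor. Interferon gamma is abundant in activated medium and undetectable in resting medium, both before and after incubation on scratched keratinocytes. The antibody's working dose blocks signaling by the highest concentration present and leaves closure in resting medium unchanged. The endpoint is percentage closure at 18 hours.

**Dose.** We will use one saturating antibody dose. A series of partial doses would be required if normal amounts of the cytokine supported migration, because complete neutralization could then replace an inhibitory excess with a shortage and leave the scratch open. Here, resting medium supplies no detectable cytokine and blockade does not slow its cells. Complete neutralization therefore reproduces the control condition.

**Groups.** Each donor's activated and resting media will receive either antibody or an equal concentration of isotype IgG. Serum wells will confirm that the keratinocytes can migrate. Images will be scored blind, and replicate wells will be averaged within donor.

**Estimate.** Rescue will be calculated as (activated with antibody − activated with isotype)/(resting with isotype − activated with isotype). We will report each donor's value and the mean with its confidence interval.

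**Interpretation.** Values near one will indicate that interferon gamma accounts for most of the delay. Intermediate values will suggest additional mediators. A precise estimate near zero will mean that removing this cytokine alone does not restore closure.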